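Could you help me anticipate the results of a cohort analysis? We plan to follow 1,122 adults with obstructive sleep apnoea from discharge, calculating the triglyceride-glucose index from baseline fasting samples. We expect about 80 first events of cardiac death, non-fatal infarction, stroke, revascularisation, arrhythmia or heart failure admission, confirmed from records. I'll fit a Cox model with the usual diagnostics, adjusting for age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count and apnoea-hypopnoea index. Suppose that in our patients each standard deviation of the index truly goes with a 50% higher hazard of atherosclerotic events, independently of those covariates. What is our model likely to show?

A Cox model compares each patient who has an event with those still at risk, so its precision depends mainly on the number of events. With 80, the standard error of the log hazard ratio per standard deviation is roughly 0.11, or about 0.12 once you allow for the index's correlation with diabetes and the other covariates. Ten predictors for 80 events is a little tight, but workable for estimating one prespecified association.

For a composite, the coefficient is approximately an average across the components, weighted by their shares of first events. Might arrhythmia and heart failure admissions be producing the association on their own? Under your assumption they cannot be its sole source, because the link with atherosclerotic events is real. They could dilute it, but infarction, stroke, revascularisation and much cardiac death will probably make up most of your events. Heart failure and arrhythmia also share ischaemic and metabolic causes with them, so they may well carry some of the association.

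Your model is therefore likely to show a positive, independent association, with a hazard ratio of roughly 1.3 to 1.5 per standard deviation. If all components share the effect, a typical result would be 1.5 with a 95% confidence interval of about 1.2 to 1.9, and power would be around 90%. If a quarter of events were entirely unrelated to the index, you would see about 1.35, with an interval of roughly 1.07 to 1.7 and power near 70%. Statistical significance is thus probable, though not assured.

Report the estimate per standard deviation alongside the counts for each component. The index is best kept continuous, since dividing 80 events among tertiles or quartiles would give noticeably wider intervals for the same underlying rise in risk.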